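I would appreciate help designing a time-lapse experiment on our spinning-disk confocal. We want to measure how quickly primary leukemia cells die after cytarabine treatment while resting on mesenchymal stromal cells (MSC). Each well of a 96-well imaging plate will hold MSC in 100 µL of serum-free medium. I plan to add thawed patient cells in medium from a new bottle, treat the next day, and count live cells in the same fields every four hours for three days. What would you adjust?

Change the medium that carries the patient cells. Added in fresh serum-free medium, they can make the stroma retract into mixed clumps. Cells hidden in those clumps or dragged out of your fields would vanish from the counts and could be mistaken for deaths.

Grow separate MSC to about 70% confluence, rinse with PBS, and leave them in your serum-free medium for the three days before thawing. Spin that medium to clear detached cells, and use the supernatant straight away, without dilution, to suspend the leukemia cells. Gently add 50 µL to the existing 100 µL, making each well one third conditioned medium. Treat after 24 hours, using minimal volume.

Do this on every run. Scan whole coculture wells before treatment and at the end, since stroma-only wells will look fine regardless, and repeat runs with strong detachment.

These volumes are an untested scale-up, and the size of the benefit is uncertain. Titrate cell numbers and compare several samples in both media, checking that death curves agree wherever both layers stay attached.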